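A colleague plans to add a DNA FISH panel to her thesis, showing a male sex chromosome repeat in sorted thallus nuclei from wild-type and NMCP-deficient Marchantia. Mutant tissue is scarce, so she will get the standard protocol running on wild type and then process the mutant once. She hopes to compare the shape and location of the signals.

A quick reading of her slides could suggest a deletion that isn't there. Routine formaldehyde fixation conceals this repeat in the mutant while wild type labels well, so her rehearsal would give no warning. She should fix both sets of thalli in 0.1% formaldehyde, which recovers the signal, with matching time and temperature. She should also confirm intact nuclei and the usual wild-type pattern. Any remaining blank calls for probing chromosome spreads beside a wild-type male before claiming loss. I would approve the plan once both genotypes are switched to 0.1%.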